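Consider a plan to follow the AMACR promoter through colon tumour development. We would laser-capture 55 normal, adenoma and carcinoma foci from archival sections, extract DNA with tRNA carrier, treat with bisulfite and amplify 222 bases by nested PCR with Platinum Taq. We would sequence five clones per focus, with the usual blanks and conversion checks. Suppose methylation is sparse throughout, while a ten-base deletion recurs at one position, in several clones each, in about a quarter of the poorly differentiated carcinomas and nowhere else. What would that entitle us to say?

Bisulfite converts unmethylated cytosine to uracil without changing the spacing of bases, so our clones report both methylation and missing sequence. Archival microdissected tissue yields few intact templates, however, and nested PCR can turn one molecule into several clones. We should therefore count independent tumours as our evidence and avoid treating clone proportions as allele frequencies.

Could amplification have made the deletion? Converted DNA is rich in T, and Taq can slip, but it usually loses a base or two in such runs. A ten-base loss favoured by the sequence should also turn up in normal glands, adenomas and other carcinomas, which went through the same chemistry. Its recurrence in separate tumours of one class argues against that, and clean blanks weigh against carryover.

We could thus say that this stretch of the promoter is sparsely methylated at every stage sampled, giving no sign that a broad methylation change there accompanies progression, and that it carries a recurrent, probably somatic deletion in a subset of poorly differentiated carcinomas. A quarter of one subgroup among 55 foci is only a few cases, so that frequency is approximate, and five clones per focus could miss rare alleles elsewhere. Sequencing unconverted tumour and matched normal DNA would confirm the deletion and its somatic origin. Whether it changes AMACR expression is the question we would take next to a reporter assay.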